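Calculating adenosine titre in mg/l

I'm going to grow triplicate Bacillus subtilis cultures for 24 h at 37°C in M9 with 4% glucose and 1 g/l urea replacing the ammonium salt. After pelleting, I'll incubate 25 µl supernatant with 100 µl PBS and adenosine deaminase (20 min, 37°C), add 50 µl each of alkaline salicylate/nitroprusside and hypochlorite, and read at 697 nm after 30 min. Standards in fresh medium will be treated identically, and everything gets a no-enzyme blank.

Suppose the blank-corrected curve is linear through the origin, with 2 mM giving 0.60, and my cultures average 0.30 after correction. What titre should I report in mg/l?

The slope is 0.30 per mM, so my cultures read as 1.0 mM. If that turned out wrong despite good controls, where would I look? The blanks remove background colour, but can't show whether adenosine gives the same response in spent broth as in fresh medium.

Something made during growth might slow the deaminase or suppress the colour. The likely products are acetate, lactate, acetoin and butanediol, none a potent deaminase inhibitor. The sample is diluted fivefold in PBS, which together with M9's phosphate should handle the acidity, and ninefold by the colour step. Thiols and amines can interfere with this chemistry, but losing a substantial share of the signal would probably take millimolar levels in the broth. I wouldn't expect that in a minimal medium with so little nitrogen to spare. Spiking spent broth with 1 mM adenosine should add about 0.30, if I want confirmation.

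I also wonder about ammonium released from urea, since 1 g/l could supply about 33 mM, enough to saturate the assay. However, with 4% glucose, growing cells should assimilate ammonium largely as they release it. A moderate residue subtracts out, and a saturating one would be obvious in the raw no-enzyme readings, so it couldn't hide behind normal blanks.

Neither concern gives me reason to adjust the result. Standards and samples undergo identical dilution, so no further factor applies. With adenosine at 267.24 g/mol, I'd report 1.0 mM as about 267 mg/l.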